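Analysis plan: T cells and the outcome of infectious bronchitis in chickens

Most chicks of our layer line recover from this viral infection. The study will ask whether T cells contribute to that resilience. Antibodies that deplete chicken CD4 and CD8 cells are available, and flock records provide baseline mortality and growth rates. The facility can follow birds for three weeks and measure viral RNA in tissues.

Birds will be randomized concurrently to isotype, anti-CD4, anti-CD8, or both, with arms powered for single depletions. Combined treatment alone cannot exclude subset effects, because a remaining subset may cause damage that disappears when both are removed.

Each depletion will be compared with isotype by log-rank test at 0.05/3. Daily growth and survivors' day-21 viral RNA will also be analyzed before T cells are judged dispensable.

Support for better survival after double depletion is limited to mice and is inconsistent there. Corrected comparisons of combined against single depletions will check for it here.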